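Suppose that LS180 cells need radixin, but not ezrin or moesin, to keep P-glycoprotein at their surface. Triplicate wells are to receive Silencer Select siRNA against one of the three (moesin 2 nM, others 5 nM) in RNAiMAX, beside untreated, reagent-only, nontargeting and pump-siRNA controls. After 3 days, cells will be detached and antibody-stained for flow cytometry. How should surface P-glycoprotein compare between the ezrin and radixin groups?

Surface P-glycoprotein should be lower in the radixin group than in the ezrin group. Depleting radixin removes something the cells need to hold the pump at the membrane, so antibody staining should fall. Ezrin is dispensable for this job, so cells depleted of it should stain much like the nontargeting controls.

Ezrin, radixin and moesin are close relatives, which raises the question of whether an siRNA against one could silence another. To erase the expected difference, the ezrin siRNA would have to remove a substantial share of radixin. That would generally require a near-perfect match to the radixin message across the roughly 21-nucleotide guide. Although the proteins are similar, their messages differ at many synonymous positions and in their untranslated regions, leaving plenty of gene-specific targets. Commercial designs such as Silencer Select are screened against related transcripts, and doses of 2–5 nM limit the weaker silencing caused by partial matches. Cross-silencing in the other direction would matter even less, because a radixin siRNA that also lowered ezrin would still reduce surface staining through the loss of radixin. Nothing here suggests enough cross-reaction to alter the comparison.

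The expected difference therefore holds. After 3 days, the radixin wells should show a lower median fluorescence, while the ezrin and moesin wells should remain close to the untreated, reagent-only and nontargeting wells. The pump-siRNA wells should also fall, confirming that the stain reports P-glycoprotein. The radixin effect will probably be partial, since knockdown leaves some protein behind, and its exact size cannot be predicted from the information given. Expressed relative to the nontargeting control, **surface P-glycoprotein should stay near 100% after ezrin knockdown and drop clearly after radixin knockdown.**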